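Dear colleague,

Anyone studying RNA splicing would assume that a published neutral sequence is safe to use as a control. Yet it can hide a short motif that suppresses a splice site. Real suppressors then seem to do nothing, because they are being measured against another suppressor.

Likewise, a fungus with a gene under a repressible promoter may grow normally without repressor and still be partly defective. Adding repressor then exposes only the remainder of the defect. In each case, the supposed zero already lies partway towards the result. That brings me to your proposal.

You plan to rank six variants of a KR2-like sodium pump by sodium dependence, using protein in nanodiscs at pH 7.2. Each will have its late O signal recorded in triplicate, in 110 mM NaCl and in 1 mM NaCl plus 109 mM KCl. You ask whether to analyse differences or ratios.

Both calculations trust the KCl sample as others trust the neutral sequence or unrepressed fungus. But KR2 itself can pump potassium weakly, and this probably yields a small O signal beyond that of 1 mM sodium. A variant that handles potassium well would look less responsive to sodium by either calculation. Results vary among labs, and your proteins are relatives, so treat this as something to test.

Give every variant a third buffer, with 1 mM sodium and 109 mM N-methyl-D-glucamine, a bulky cation, at matched pH and ionic strength. Take differences from that baseline at equal protein concentration, since ratios to a near-zero value are unstable. Wherever KCl exceeds it, titrate potassium at fixed sodium. Finally, record currents before calling any variant without O a proton pump, as that signal can shift while transport stays the same.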